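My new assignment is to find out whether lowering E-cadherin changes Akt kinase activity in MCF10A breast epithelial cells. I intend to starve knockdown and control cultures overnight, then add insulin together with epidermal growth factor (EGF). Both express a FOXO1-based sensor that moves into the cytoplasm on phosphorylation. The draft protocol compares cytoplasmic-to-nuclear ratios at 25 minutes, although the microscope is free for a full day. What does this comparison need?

It needs a later measurement. In starved MCF10A cells receiving EGF and insulin, this sensor is specific for Akt only after roughly an hour. I couldn't call a difference at 25 minutes an Akt difference.

I'll book the whole day and drop at least the first hour. For both cultures, I'll titrate the Akt inhibitors MK2206 and ipatasertib separately and find when each holds the response down. Within that stretch I'll take every cell's median ratio, probably over hours 9–22, which also clears possible sensor saturation in the first 4–8 hours.

My benchmate, reading this, asks, "So what's moving it at the start? Wouldn't you need to know before changing the protocol?"

I don't know which explanation is right. Other kinases might phosphorylate the sensor, or an opening burst of Akt activity might get past the inhibitors. The plan is the same either way, because neither lets me show that the early signal belongs to Akt alone. I'm comparing the cultures in the late window that both drugs validate.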